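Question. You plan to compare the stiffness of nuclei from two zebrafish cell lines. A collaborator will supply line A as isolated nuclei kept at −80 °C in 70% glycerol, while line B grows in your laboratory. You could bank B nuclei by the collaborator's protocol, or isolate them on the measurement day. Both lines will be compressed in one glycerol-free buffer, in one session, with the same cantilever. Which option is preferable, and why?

Model answer. Cantilever calibration often troubles such comparisons, but one probe in one session gives both lines the same calibration. The options really differ in whether the two samples undergo the same handling. Using the freshest available material is attractive, yet if processing leaves a persistent change, sparing just one sample builds that change into the comparison. A common assay buffer cannot be trusted to erase it.

Here, line A will be stored regardless. Human nuclei kept under these conditions can remain smaller after dilution, by approximately one quarter in width and one third in height. The evidence covers one line, and the cause is unknown, so for zebrafish this is a risk to check. Apparent modulus also tends to rise as radius falls, roughly as R^−2.2 across cell lines. By extrapolation, such shrinkage could double it, making stored A seem inherently stiffer than fresh B.

Bank B by the collaborator's protocol, so that storage history matches, including time frozen and delay after thawing. Measure every nucleus's width and height, and use those in a two-plate contact model that includes adhesion. Keep indentation and frequency equal, and plot modulus against size. Also measure at least 20 B nuclei before banking and 20 from that preparation afterwards, to learn whether storage alters their size or stiffness. Report the comparison between lines as applying to stored nuclei.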